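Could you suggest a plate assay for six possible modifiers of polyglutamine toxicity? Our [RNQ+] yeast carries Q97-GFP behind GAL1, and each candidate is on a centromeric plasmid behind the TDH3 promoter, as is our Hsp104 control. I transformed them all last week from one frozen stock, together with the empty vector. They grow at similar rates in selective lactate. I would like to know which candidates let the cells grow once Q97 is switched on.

An ordinary drop test, spotted straight from lactate, suits these strains.

Direct spotting can miss suppressors when both the candidate and polyQ depend on galactose. Q97 then aggregates within hours, before the candidate has had much time to act, and even rescue may require an overnight galactose preculture. Your candidates are driven by TDH3, which is constitutive. They are already being expressed when Q97 synthesis begins, so you can proceed as usual.

1. Pick at least three independent transformants of each construct, including Hsp104 and empty vector.
2. Grow them to mid-log phase in selective lactate at 30°C. Give them all the same short culture history, because a suppressor strain can lose Rnq1 prion seeds during long propagation and become much more resistant.
3. Adjust the cultures to the same optical density and make tenfold serial dilutions.
4. Spot equal volumes on selective galactose and selective glucose, with both controls on every plate.
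5. Incubate at 30°C and photograph at matched times, allowing longer for the galactose plates.
6. Check that the glucose spots are similar. Q97 was off before plating, so these spots report loading.
7. On galactose, check that empty vector is inhibited and Hsp104 improves growth. Call a candidate a hit if its transformants consistently grow further down the dilution series than empty vector.
8. Retransform each hit into the original stock, repeat the assay, and verify that Q97-GFP is still expressed.

To interpret a confirmed hit, compare Rnq1 in supernatant and pellet fractions with the empty-vector strain. A shift into the supernatant suggests that the candidate depletes seeds. That counts as suppression, although it does not show that the candidate protects cells that keep the prion.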